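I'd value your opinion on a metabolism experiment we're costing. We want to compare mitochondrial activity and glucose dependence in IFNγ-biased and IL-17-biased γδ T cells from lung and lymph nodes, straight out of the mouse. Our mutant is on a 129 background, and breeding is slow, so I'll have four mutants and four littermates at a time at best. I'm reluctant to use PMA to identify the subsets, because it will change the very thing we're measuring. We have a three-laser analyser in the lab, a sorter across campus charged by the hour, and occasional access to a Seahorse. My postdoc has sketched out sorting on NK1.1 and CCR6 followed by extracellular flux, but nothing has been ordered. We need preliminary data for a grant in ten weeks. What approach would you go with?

I'd use SCENITH, which measures metabolic dependence through puromycin incorporation on your analyser. Four mice are unlikely to yield enough of either subset for replicated Seahorse wells. Also drop NK1.1, because PK136 doesn't stain 129 mice.

1. Gate live CD3+ TCRγδ+ cells, defining IFNγ-biased cells as CD27+ CD45RB+ and IL-17-biased cells as CD27-negative, CD44-high and CD45RB-negative. CCR6 can be unreliable after lung digestion.
2. Pilot on wild-type 129 mice during weeks one to three, checking that CD27 survives digestion and validating the gates with PMA/ionomycin in a separate aliquot.
3. Split each suspension between vehicle, 100 mM 2-deoxyglucose, 1 µM oligomycin and both inhibitors. After 15 minutes at 37°C, add 10 µg/ml puromycin for 30 minutes, then surface stain, fix, permeabilise and stain for puromycin. The signal losses give glucose and mitochondrial dependence.
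4. Stain spare live cells with about 20 nM TMRE and 50 nM MitoTracker Green for potential and mass, including an FCCP control.
5. Run one or two cohorts by week eight, processing genotypes together and aiming for several hundred events per subset per tube. Pool nodes within each mouse.

If lung numbers are tight, prioritise SCENITH over the dyes. Seahorse is better saved for expanded cells, when you need actual flux rates and can accept the effects of culture.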